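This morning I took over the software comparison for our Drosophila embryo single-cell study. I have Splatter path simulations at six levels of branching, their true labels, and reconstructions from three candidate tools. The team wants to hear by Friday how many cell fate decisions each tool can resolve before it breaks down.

Synthetic expression need not preserve its labelled tree. Splatter's extra branches increasingly land near unrelated ones, tripping some tools much more than others, so an apparent breaking point could be the simulator's. I'll tally what fraction of nearest-neighbour links connect branches with no shared junction, in normalized counts and in each embedding. That is only a rough gauge, so I'll look at branch-coloured plots too. I'll judge the tools at levels where those links are scarce, then repeat everything in PROSSTT. I'll quote only limits that recur on cleanly separated trees.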